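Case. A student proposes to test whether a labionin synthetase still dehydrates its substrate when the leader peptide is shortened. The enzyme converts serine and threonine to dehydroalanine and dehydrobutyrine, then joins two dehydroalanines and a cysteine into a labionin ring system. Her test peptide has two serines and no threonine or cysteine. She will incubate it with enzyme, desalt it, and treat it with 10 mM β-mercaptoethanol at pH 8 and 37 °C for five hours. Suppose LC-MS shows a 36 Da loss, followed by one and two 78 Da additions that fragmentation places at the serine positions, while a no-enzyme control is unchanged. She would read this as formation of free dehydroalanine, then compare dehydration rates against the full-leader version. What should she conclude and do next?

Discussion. A loss of 36 Da fits two dehydrations, but I need to ask whether the products remain free dehydroalanines. Labionin formation changes no mass, so that number alone cannot exclude a ring. Could the enzyme have joined the two residues? From what I know of these enzymes, cyclisation starts when a cysteine thiolate attacks one dehydroalanine, and the resulting enolate attacks the other. Her peptide has no cysteine to start that process. Some other crosslink, perhaps to a lysine, would consume an alkene, yet she sees two mercaptoethanol additions, each at a former serine.

Could mercaptoethanol itself stand in for cysteine and trigger a carbon bridge? That product would carry only one adduct, so it cannot explain the doubly labelled peptide. The singly labelled material is most simply an incomplete reaction, and even a little bridging during labelling would require dehydroalanine to be there first.

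I also wonder whether the workup creates the alkenes. These synthetases phosphorylate serine before eliminating phosphate, and phosphoserine can eliminate chemically, which a no-enzyme control would not reveal. However, that generally takes much stronger base than pH 8. A stalled phosphorylated peptide would also be heavier by 80 or 160 Da, whereas hers has lost 36 Da before the thiol adds. The unchanged control disposes of spontaneous serine dehydration, and a mixed disulfide would need a cysteine and add 76 Da.

That leaves whether a peptide unable to cyclise is a fair substrate. She is asking about dehydration, and the enzyme evidently accepts it. Since the comparison is with the full-leader version of that peptide, the missing cysteine is common to both and cannot by itself account for a difference.

None of these alternatives holds up, so I am confident in her reading. She should conclude that the enzyme converts both serines to free dehydroalanine despite the shortened leader, and go ahead with the rate comparison against the full-leader version.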